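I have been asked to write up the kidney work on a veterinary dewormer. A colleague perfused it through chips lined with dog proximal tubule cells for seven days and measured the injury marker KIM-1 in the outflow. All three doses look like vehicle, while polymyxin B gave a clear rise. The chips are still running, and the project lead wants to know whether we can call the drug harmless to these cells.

I can't say that yet. KIM-1 must be expressed and shed, and polymyxin B proves only that its own kind of injury triggers this. In human chips, the marker can stay flat at ten times a concentration that kills cells. That evidence is thin, so I'll check our dog cells directly. I'll count live and dead cells in the chips at every dose, controls included, and confirm exposure by LC–MS/MS of drug and metabolites in inlet medium, outflow and lysates. Until both are done, injury is undetermined.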